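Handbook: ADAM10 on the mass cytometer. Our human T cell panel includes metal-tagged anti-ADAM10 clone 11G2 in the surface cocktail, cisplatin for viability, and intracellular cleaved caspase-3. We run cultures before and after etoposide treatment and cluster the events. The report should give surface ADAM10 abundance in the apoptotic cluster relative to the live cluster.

1. Label the existing channel "11G2 epitope accessibility." Apoptotic T cells can lose nearly all 11G2 staining while ADAM10-dependent shedding rises. Exposed phosphatidylserine probably pulls the epitope against the membrane, although the evidence is indirect. Bead normalization cannot recover antibody that never bound.
2. Add an antibody against another extracellular ADAM10 epitope, because abundance needs an independent measurement.
3. Validate it against knockout cells and against surface biotinylation of sorted, intact annexin V-positive and annexin V-negative cells, read by denaturing immunoblot. Its epitope could also be hidden.
4. Stain parallel aliquots with each antibody, cold and unfixed, before permeabilizing for caspase-3. Exclude cisplatin-bright events, since leaky cells admit antibody.
5. For each antibody, use untransformed counts to calculate R = (apoptotic signal − apoptotic background) / (live signal − live background).
6. Take abundance from the validated antibody. A much lower R for 11G2 supports masking, while matching decreases support real loss. For runs containing only 11G2, record abundance as undetermined.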